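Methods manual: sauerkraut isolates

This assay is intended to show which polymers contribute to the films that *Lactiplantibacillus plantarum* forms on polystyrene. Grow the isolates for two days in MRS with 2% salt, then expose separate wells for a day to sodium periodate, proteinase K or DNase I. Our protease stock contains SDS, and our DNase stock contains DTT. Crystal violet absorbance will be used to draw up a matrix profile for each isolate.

1. Allow for changes in either direction. In two-day-old *Tetragenococcus halophilus* biofilms grown in 6% salt, a day with periodate or SDS-containing proteinase K increases staining, and DTT-containing DNase I is the choice for decreasing it. That pattern is not established for these isolates, so let their own controls decide.
2. Match every treatment with an equal volume of its entire buffer. Include the SDS for the protease and the DTT for the DNase, since a Tris-only comparison mixes additive and enzyme effects.
3. Keep each pair on one plate, and wash and stain it identically so that handling is comparable.
4. Subtract blanks, then subtract each control from its treatment. A positive difference for proteinase K shows that the enzyme itself increases staining.
5. Log any positive difference simply as increased staining. The dye reflects both retained material and its capacity to take up colour, so darkening demonstrates neither growth nor absence of the target.
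6. Where a treatment falls below its matched control, interpret it conventionally and list that polymer as a contributor.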